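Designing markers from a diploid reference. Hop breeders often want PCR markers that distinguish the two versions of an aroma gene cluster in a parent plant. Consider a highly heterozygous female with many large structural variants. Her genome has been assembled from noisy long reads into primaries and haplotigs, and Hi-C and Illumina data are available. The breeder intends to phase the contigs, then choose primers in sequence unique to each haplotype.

The usual course is to run FALCON-Phase unchanged and compare its two pseudohaplotypes, but this can erase the best primer sites. Default placement trims each haplotig to its aligned span, discarding haplotype-specific ends that may total tens of megabases. Pseudohaplotypes then supply primary sequence wherever a haplotig is lacking, making different regions look identical.

The essential change is in the script that turns alignments into placements. Set every placed haplotig's start to zero and its end to its full length, and continue to locate it by alignment. Rerun placement and mincing, and compare minced length with input length, counting unplaced haplotigs separately. After phasing, run Merqury on both phases together. The peak of missing read k-mers at half the homozygous depth should be barely larger than before.

Choose marker sites by aligning unzip-style haplotigs to the phased primaries. Evidence for the edit is narrow and does not establish correct positioning or phase, so check candidates against read depth and breakpoint-spanning reads. If your version loses little by default, skip the edit.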